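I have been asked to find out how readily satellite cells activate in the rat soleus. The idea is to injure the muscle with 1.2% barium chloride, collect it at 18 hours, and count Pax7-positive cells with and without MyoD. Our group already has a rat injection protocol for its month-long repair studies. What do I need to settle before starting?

Most people would borrow the repair protocol, with enough solution to damage the whole muscle. But good repair can conceal an early shortage of the cells I want to count. In young adult mouse tibialis anterior, 50 µL leaves far fewer detectable satellite cells at 18 hours than 10 µL, and even 10 µL roughly halves them. That finding does not tell me what happens in rat soleus, so I need a pilot.

I will compare our usual injection, a smaller one and uninjured controls at 18 hours, sectioning at several levels. Above all, I must count Pax7-positive cells per fibre within damaged regions, since spared patches would flatter the smaller injection. This will reveal any loss, though it cannot tell me the cause.

If the usual injection leaves fewer cells, I will take the smaller one, provided it injures enough muscle. If they match, I will take the more uniform injury and check against uninjured counts whether both are depleted. I will then report absolute counts with every MyoD percentage.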